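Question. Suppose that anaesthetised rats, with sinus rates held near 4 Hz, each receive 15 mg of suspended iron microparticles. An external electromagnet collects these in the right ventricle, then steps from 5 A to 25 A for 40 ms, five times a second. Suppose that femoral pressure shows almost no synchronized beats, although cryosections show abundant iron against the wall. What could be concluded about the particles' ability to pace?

Model answer. A native rhythm that outruns the pacemaker is the obvious concern, but 5 Hz comfortably exceeds these animals' rate. More significant is that the stimulus moves between two levels of pull, with no release. Where a response depends on collision, a larger force cannot be assumed to substitute for room to accelerate, so even an impressive ratio of peak to baseline proves little.

Here the lower level, 5 A, holds the iron on the endocardium. Excitation probably requires the particles to come loose and hit the wall again, and such a baseline nearly abolishes it. Plentiful iron with few paced beats is therefore expected even from perfectly suitable particles. Declaring them ineffective could discard a working method.

Only this waveform has been shown to fail. A fair test removes the field completely for most of the cycle, at the cost of some retention. Before freezing any heart, and without adding iron, change to 40 ms square pulses at 20 A separated by 160 ms at zero. Measure the coil current, and use a low-coercivity core so that the field falls with it. If synchronized pressure beats appear, even for several seconds, the particles were adequate and the original drive was responsible.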